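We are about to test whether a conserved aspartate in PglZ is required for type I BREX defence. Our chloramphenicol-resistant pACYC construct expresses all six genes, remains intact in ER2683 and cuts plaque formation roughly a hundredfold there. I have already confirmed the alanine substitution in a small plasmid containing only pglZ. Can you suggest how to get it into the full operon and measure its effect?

Most people would assemble the plasmid and reach for commercial DH10B. With a complete BREX operon, that can yield nothing but inactivated clones, possibly because the working system harms the host. One unnoticed lesion could remove your entire hundredfold protection and make the aspartate look essential.

Use ER2683 as the very first recipient, even at the cost of fewer transformants. Amplify mutant pglZ and, in two overlapping pieces, everything else in the operon plasmid. Gel-purify the three products, assemble them and put the reaction straight into ER2683. After recovery, plate on 25 µg/mL chloramphenicol. Obtain whole-plasmid sequences for several colonies and bank the correct ones in that strain.

Support for this host effect is only qualitative, so carry an unedited assembly through as a check. If both constructs keep acquiring different defects, reconsider the host early.

Finally, measure titres on the mutant, wild type, a pglZ deletion and empty vector, with three or more biological replicates. The ratio of empty-vector titre to mutant titre tells you how much protection remains.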